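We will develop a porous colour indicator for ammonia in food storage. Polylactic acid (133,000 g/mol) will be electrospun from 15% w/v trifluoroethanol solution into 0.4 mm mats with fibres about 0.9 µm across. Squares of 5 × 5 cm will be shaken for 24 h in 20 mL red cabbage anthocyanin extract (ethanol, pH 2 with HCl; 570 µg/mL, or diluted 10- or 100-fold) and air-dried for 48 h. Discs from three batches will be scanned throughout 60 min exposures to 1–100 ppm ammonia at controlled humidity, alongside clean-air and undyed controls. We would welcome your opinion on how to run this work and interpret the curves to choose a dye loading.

If you ended up choosing the wrong loading despite clean controls, I would first look at the soak, since clean-air and undyed discs wouldn't reveal closed pores. However, ethanol doesn't dissolve polylactic acid. It can plasticise it and cause some shrinkage or crystallisation, but a day at room temperature in this dilute acid is unlikely to fuse 0.9 µm fibres of that molecular weight. Clogging by dye is also implausible: roughly 1 mL of retained extract leaves about 0.6 mg in a mat weighing perhaps 200 mg. Gas crosses 0.4 mm of open mat in well under a second, so pore closure would have to be nearly complete to affect your curves. Micrographs before and after soaking would confirm the structure.

I would next look at acid and ammonia supply. Retained acid must be neutralised before the colour turns, so diluting in plain ethanol would change acidity along with loading. Use the same pH 2 ethanol throughout and dry all mats identically. A small disc at the top loading holds roughly 10 nmol of dye, while a litre of 1 ppm ammonia holds about 40 nmol, so use flowing gas or a generously sized chamber. Both points are easily handled within your plan.

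The design should work as intended. Equilibrate discs at the test humidity, fix the scanner settings, and plot colour change from each disc's own baseline, subtracting clean-air drift. Compare early slope, final change and the lowest concentration distinguishable from drift. Lighter loadings may finish changing sooner but offer less contrast, and the 100-fold dilution will probably be too pale. Choose the loading with the clearest absolute change at your target concentration and reading time. I expect that to be the undiluted extract for visual reading, with the tenfold dilution competitive at low ammonia levels.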